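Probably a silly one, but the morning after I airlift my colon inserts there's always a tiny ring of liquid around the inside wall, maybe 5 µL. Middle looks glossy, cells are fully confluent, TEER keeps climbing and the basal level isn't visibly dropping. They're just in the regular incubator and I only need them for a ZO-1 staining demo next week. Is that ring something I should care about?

No, that ring is normal. A little residual medium and fluid from the cells collects as a meniscus where the membrane meets the wall. A glossy centre, rising TEER and a steady basal level all fit a healthy monolayer.

You can leave it alone or take it off at feeds with a pipette tip against the wall, without touching the membrane. I'd only look again if medium started covering the whole surface and TEER dropped.

Keep feeding as usual, and for the demo, image near the middle, where the membrane is flattest. A gentle rinse or two with warm PBS containing calcium and magnesium before fixing will clear loose mucus and give you cleaner ZO-1 outlines.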